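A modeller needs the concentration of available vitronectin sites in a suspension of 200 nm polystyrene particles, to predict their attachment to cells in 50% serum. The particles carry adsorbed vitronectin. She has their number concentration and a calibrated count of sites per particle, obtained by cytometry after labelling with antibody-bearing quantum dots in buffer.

Multiplying those two numbers could overstate available sites ten- to twentyfold. To see why, build up the signal.

An event contains n = CV particles, for concentration C and illuminated volume V. One particle is barely detectable, but 10¹¹/mL in 2 pL supplies 200. Let each carry N epitopes, with fraction r retained, fraction a of those accessible, and brightness q per bound probe. At saturation, background-subtracted fluorescence is Fmax = CVNraq.

With concentration and settings fixed, the serum-to-buffer plateau ratio therefore equals the product of the ratios for r, a and q. Obtain it by titrating probe in buffer and vitronectin-depleted 50% serum, reading unwashed after an hour's agitation at 37 °C. Expect about 0.05–0.2.

Now isolate the factors. Serum-treated particles, washed and labelled in buffer, test r. Prelabelled, washed particles read in serum test q. If neither changes, and no competing free vitronectin remains, only a has fallen. The model then needs C times the count calibrated from the serum plateau. This remains an approximate measure of antibody access, so cell attachment needs separate verification.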